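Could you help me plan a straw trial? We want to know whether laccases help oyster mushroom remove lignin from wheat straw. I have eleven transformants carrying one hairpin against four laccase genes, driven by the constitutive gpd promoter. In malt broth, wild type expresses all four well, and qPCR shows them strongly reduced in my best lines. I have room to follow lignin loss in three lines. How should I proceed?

People usually take the best lines from broth, but genes silenced there may escape on straw, or even exceed wild type, despite a constitutive promoter. The evidence comes from a few other fungi, so check yours directly.

Grow all eleven, wild type and an empty-vector control in small straw jars, in triplicate. Harvest early and after establishment. Measure each laccase with primers outside the hairpin fragments, normalize to stable fungal references, and compare with wild type on straw from the same day. Choose three lines in which all four transcripts stay low, because averaging could hide an escape.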